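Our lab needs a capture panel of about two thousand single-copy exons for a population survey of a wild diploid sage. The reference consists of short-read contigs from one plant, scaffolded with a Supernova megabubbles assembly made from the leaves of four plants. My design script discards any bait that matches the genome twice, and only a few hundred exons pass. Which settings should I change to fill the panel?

Leave the filter alone for now, because many second matches are probably alleles of the first. Your guide contained both haplotypes of phased regions, and scaffolding can transfer that redundancy even to clean contigs. In such a reference, many or most complete BUSCOs can look duplicated. Loosening the filter would admit true paralogs along with the good targets.

Run BUSCO on the contigs, the guide and the finished reference to locate the source. If it is the guide, sequence a single plant, export in pseudohap2 style, and work from one of the two outputs.

Do not call that output nonredundant until you have examined its BUSCO duplication, looked for half-depth regions, and compared its length with a k-mer estimate from that plant. Where these reveal surplus allelic sequence, use Purge Haplotigs and measure again.

Some sage duplicates may be real. Map reads to the cleaned assembly and divide the median depth of formerly duplicated BUSCOs by that of single-copy ones. A value near one indicates artifacts, and a value near two suggests collapsed paralogs. Then rerun your unchanged script, leaving double-depth exons off the panel.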